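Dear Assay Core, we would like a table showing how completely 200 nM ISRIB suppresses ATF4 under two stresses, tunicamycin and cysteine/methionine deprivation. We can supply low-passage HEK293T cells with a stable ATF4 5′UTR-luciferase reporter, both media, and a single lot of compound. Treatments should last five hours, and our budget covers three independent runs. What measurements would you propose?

Dear colleagues,

The economical design would verify a convenient readout once and use it for both rows of your table. That assumes its relationship to the target survives a change of treatment. An engineered readout copies only part of its target's regulation, so that relationship can change without any visible sign of assay failure.

In your case, luciferase would probably give two rows reading "complete", and only the tunicamycin row would hold for ATF4 protein. Under cysteine/methionine deprivation, the reporter is induced less strongly, and ISRIB can eliminate that induction while just reducing endogenous ATF4. Narrow range and restricted luciferase synthesis are candidate explanations. The evidence is limited, and the size of the gap must be measured in your cells.

We therefore propose six conditions per run: unstressed, tunicamycin and deprived, each with vehicle or ISRIB. All six will be collected at five hours for both luminescence and an ATF4 immunoblot, so that timing cannot explain a difference.

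We will inspect fold induction first, then calculate inhibition as (S − I)/(S − U), using the stressed (S), stressed plus ISRIB (I) and unstressed (U) signals. Wherever S − U approaches replicate noise, we will flag the estimate as unreliable. Your table will have separate reporter and immunoblot columns, and statements about ATF4 protein should cite the immunoblot column.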